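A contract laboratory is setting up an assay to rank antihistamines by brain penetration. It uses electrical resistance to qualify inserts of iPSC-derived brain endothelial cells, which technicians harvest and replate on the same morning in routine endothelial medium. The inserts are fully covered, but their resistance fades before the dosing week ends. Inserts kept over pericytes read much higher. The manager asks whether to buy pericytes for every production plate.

**1. Why might the purchase be unnecessary?**

Replating without ROCK inhibitor can halve resistance despite full coverage. Pericytes may merely be repairing that avoidable loss.

**2. What should the technicians change first?**

They should plate even same-day harvests with 10 µM Y-27632 to aid attachment and spreading, removing it after 24 hours, before any co-culture.

**3. What would justify buying pericytes for tightness?**

They would need to outperform a high, stable, inhibitor-treated monoculture. Evidence across lines is thin, so the laboratory should test all four combinations, with and without inhibitor and pericytes.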